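Five microlitres of 2% albumin holds 100 µg of protein. I've been reading how this additive stays with isolated fat cells through washing and is counted as their own protein, so that gels receive less cell material than intended. An assay for a whole class of substances can't say whose contribution it is reading.

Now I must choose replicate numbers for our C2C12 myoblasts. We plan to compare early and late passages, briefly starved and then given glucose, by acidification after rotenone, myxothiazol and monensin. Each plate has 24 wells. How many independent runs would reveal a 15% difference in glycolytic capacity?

I too am naming a total after one component, so anything extra gets included. Protons are my total protein, and any nonglycolytic signal from treated cells is my albumin. If it differs between passages, more runs would only make me surer of a false difference.

With these drugs, sugar-free MCF7 cells can read about a sixth of the glucose value after normal corrections. In myoblasts I can only suspect this, and unlike albumin, an unidentified source can't be left out.

Before fixing the number, I'll pilot glutamine-only and pyruvate-only wells for both passages, treated exactly like the glucose wells. I'll keep them in every run and compare passages with and without subtracting that run's floor, since subtraction is unvalidated. The noisier calculation will set my replicate count.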